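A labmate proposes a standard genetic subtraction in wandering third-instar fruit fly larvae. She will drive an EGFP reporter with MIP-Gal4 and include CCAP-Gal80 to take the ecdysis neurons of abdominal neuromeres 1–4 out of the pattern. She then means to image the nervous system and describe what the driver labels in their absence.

Use Burs-Gal80 or Pburs-Gal80 for this subtraction. At this stage, CCAP-Gal80 only partly removes MIP-Gal4-driven EGFP from those ecdysis neurons, so her images would still include them. Either line made from their co-expressed bursicon genes does remove it. She should co-stain wandering larvae for MIP and EGFP beside a control without Gal80, looking for MIP but no EGFP in the excluded cells of all four segments, and for retained EGFP in her targets. The plan should proceed with a bursicon line and that stain.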